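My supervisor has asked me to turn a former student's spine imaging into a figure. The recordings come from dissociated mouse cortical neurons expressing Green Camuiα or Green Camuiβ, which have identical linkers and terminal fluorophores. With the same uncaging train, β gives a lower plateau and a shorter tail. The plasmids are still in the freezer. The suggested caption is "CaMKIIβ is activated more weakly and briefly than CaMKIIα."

That caption could pass off a badly assembled sensor as isoform biology. The plateau and tail are not independent evidence, because losing phosphorylation between neighbouring subunits should reduce both. Identical tags are no guarantee either, since Camuiβ appears to form many smaller species where Camuiα stays assembled. That is known from lysate, and native subunits in neurons might soften the effect.

So I will thaw the plasmids. Each sensor and its singly tagged counterpart gets its own HEK293 dish for two days. I will sonicate in buffered saline, ultracentrifuge, and follow GFP through a Superose 6 column at 475 nm excitation and 507 nm emission. I want the fraction of peak area trailing the reference, plus a denaturing gel to exclude clipped protein.

If β trails, I will alter its linkers or supply untagged β, confirm assembly, and reimage. A surviving kinetic difference could be real, though plateau heights would still need calibration. My interim caption will read, "The two sensors respond differently, possibly because their assembly differs."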